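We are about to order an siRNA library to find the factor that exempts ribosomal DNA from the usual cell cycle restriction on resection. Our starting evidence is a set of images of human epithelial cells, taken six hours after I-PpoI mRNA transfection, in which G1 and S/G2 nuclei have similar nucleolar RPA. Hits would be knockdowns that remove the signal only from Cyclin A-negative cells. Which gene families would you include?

Nucleolar RPA at six hours combines a prompt response, largely limited to S/G2, with a G1 response that starts at around four hours. Your images therefore cannot establish that the exemption exists, and I would settle that before choosing genes.

Collect cells 0, 1, 2, 4 and 6 hours after transfection. Make sure both Cyclin A groups have comparable early γH2AX, define positivity against inactive I-PpoI, and score foci inside and bordering nucleoli. Follow the proportion of damaged cells that are positive in each group, checking that CtIP depletion reduces it. Give most weight to the first two hours, or to the earliest point with damage in both groups and RPA in S/G2.

Should G1 be negative then, prompt rDNA resection obeys the usual restriction. Your screen would instead concern G1 resection after prolonged nuclease exposure, which calls for a different rationale. Persistent breaks from recutting are a plausible but unproven cause, so check any hit for reduced nuclease expression or cutting before calling it a resection regulator.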